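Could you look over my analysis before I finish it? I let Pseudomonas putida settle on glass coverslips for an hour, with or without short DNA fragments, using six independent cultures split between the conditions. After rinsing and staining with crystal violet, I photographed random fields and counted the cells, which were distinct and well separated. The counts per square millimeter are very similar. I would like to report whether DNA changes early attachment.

Similar crystal violet results can mislead when the measurement is dye extracted into ethanol, since treatments may alter how much stays behind. That situation needs a further extraction with 10% acetic acid. You counted cells directly on the glass, so dye release never enters your result, and your ordinary analysis stands.

Average the fields for each coverslip, subtract control from treated within each culture, and calculate a confidence interval from the six differences. If it excludes changes large enough to matter, report that early attachment was essentially unchanged.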